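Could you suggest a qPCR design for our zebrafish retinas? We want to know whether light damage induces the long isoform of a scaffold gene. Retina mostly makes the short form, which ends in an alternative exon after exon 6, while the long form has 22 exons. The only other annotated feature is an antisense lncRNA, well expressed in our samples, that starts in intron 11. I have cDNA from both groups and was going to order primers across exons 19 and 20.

Put the forward primer in exon 6 and the reverse in long-form exon 7. That junction is absent from the short form and lies upstream of the lncRNA promoter. Such a promoter can fire both ways, making a sense RNA whose unannotated first exon splices onto exon 12 and continues onward. Exons 19–20 would give identical products from both RNAs, inflating the baseline and masking induction. This happens at mouse cardiac Trdn but is untested at your locus, so check stranded retinal RNA-seq for a new sense exon in intron 11.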